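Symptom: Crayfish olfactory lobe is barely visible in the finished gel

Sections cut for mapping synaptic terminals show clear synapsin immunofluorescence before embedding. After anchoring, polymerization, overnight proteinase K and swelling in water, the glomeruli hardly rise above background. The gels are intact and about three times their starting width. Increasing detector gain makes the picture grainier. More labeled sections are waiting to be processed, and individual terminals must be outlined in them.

Likely cause: Processing has stripped away fluorescence, and tripling each dimension has diluted the remainder 27-fold. Detector gain cannot replace missing dye.

Remedy: Give the next gels another full immunostaining between digestion and swelling, as antibody targets can survive the protease. Wash thoroughly in PBS, incubate in primary as originally done, wash, add fresh secondary (1:250, two days, 4 °C), wash and expand. Reserve at least four additional days.

Check: Success in crayfish is uncertain. Image gels with and without the extra round under equal conditions, including a never-primary control to expose nonspecific binding.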